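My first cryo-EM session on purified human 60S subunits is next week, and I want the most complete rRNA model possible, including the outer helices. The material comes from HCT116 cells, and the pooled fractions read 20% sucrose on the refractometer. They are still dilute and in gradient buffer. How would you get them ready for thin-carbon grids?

Most people would wash away all the sucrose to gain contrast, but free subunits treated that way can clump or become disordered at the surface. The damage is easy to miss, because the core may still reach 2 Å on carbon.

Instead, hold the sample near 12% sucrose in the concentrator and near 1.2% on the grid. For each millilitre of your pool, add 5 mL of buffer containing 10.4% sucrose, with KCl chosen to finish at 90–100 mM. Spin this down to about 2 µM without further washes. When you are ready to freeze, mix one part with nine parts of sucrose-free grid buffer. Apply 4 µL to glow-discharged carbon at 4 °C, and blot and plunge after 40 seconds.

The best concentration is not established, so freeze grids on either side of 1.2% and inspect dispersion and contrast. If outer helices are absent, repeat with more sucrose before offering a biological explanation. Compare equal particle sets at about 6 Å, and treat recovered helices as a sign of earlier damage.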